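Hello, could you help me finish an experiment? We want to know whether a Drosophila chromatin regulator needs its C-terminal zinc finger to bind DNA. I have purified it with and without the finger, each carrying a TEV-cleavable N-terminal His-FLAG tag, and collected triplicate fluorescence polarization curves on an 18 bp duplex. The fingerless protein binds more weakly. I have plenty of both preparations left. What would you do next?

The standard move is to blame the missing finger because the tags match. But a tag can obstruct a surface that becomes crucial only after deletion, exaggerating the finger's role.

First, treat both preparations with TEV, then remove tag, protease and uncleaved protein. Next, titrate tagged and untagged pairs against 20, 40 and 60 bp duplexes, as short probes may miss contacts. Finally, compare KD(fingerless)/KD(intact) across conditions. Cleavage or longer DNA may reverse the ranking. Give the untagged values priority, and call the finger necessary only if its removal always eliminates binding.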